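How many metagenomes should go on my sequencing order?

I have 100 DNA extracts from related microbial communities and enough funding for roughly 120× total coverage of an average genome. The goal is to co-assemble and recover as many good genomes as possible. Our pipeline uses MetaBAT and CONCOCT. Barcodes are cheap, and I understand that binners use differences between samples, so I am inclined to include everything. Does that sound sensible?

With that pipeline, I would start with 10–20 extracts from your most different conditions, giving 6–12× apiece. Map each one separately to the co-assembly and retain its own coverage column. Pooling the columns throws away the contrasts you paid for.

Including everything leaves 1.2× per extract. You gain contrasts, but each is measured so poorly that coverage-based binning can get worse. CONCOCT, for example, adds pseudocounts and takes logarithms before fitting Gaussians, an approximation that breaks down around zero.

If you need all 100, perhaps to catch organisms that appear only briefly, change the binner. Give MetaGen the raw per-sample read counts for contigs over about 1 kb. Its multinomial mixture accounts for sparse sampling and tends to gain from extra samples, although genomes with proportional abundances still confuse it.

The 10–20 range is no proven optimum. Findings differ among groups, and newer binners may suffer less. Simulate your budget divided 5, 10, 20, 40 and 80 ways, run your pipeline, and choose by precision, recall and adjusted Rand index.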